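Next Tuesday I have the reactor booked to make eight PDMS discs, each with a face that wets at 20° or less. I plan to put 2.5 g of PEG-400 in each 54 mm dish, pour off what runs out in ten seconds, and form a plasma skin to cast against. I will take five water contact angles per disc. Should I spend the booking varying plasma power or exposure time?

A disc gets its low contact angle when the skin formed on the PEG transfers to the cured silicone. How well that skin forms depends on the liquid beneath it. If your ten-second pour leaves more than about 50 μm, the skin will be incomplete and the disc will sit near bare silicone's 115°. Spend the first hour on vacuum draining before considering either plasma variable.

Begin by activating all eight dishes with Ar/O2 plasma and weighing them individually. Add your 2.5 g of PEG, mount them with their mouths downward at roughly 35° over a catch tray, and leave them under vacuum for 60 minutes.

Reweigh, and divide each PEG mass by the floor area and by 1.123 g/cm³ to obtain depth. For a floor 54 mm across, the expected 15–25 μm corresponds to about 40–65 mg. Return any dish holding more than about 77 mg, or 30 μm, for further draining.

Pipetting in that small amount and skipping the vacuum may not do the same job. It is still uncertain whether draining lets wrinkles in the skin find support on the floor or rids the PEG of disruptive gas or water. The full procedure succeeds whichever is true.

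Now give the dishes 10 minutes of argon plasma at 50 W. Switch to ethylene at 16 sccm and 30 W, running 1 minute at 0.2 mbar followed by 9 minutes at 0.1 mbar, to build about 200 nm of polymer. Finish with another 15 minutes of 50 W argon.

When you see an unbroken matte skin, pour on the PDMS and cure it. Peel, rinse and take your five readings within the week, as wetting declines over months. You can expect to meet your target, so use Tuesday to put all eight dishes through this one recipe.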